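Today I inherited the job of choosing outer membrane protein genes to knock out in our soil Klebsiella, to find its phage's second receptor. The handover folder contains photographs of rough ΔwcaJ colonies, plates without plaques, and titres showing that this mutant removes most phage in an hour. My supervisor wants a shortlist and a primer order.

A shortlist written today could send us after a receptor that doesn't exist. Large polysaccharide can survive a wcaJ deletion and might explain this uptake. Before ordering, I'll compare the parent, ΔwcaJ and a different capsule mutant on an alcian blue gel, extracting equal cell numbers, and measure both mutants' adsorption at 10 and 60 minutes at equal density. If only the one with large polymer binds, I'll identify that material first. If binding persists without polymer, I'll order primers. Experience elsewhere is mixed, so our own comparison must decide.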